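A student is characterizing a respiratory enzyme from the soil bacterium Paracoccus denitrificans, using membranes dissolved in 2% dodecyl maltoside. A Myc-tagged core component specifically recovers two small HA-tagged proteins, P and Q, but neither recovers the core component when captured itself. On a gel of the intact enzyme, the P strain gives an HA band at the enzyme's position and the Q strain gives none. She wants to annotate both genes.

Question 1. Do the unsuccessful captures rule out P and Q as subunits?

They do not. Authentic subunits may co-precipitate from only one side, so demanding both loses real members. The deciding evidence is reproducible native co-migration, supported by specific recovery in at least one direction.

Question 2. What does she need before accepting P?

She needs to repeat the gel with untagged bacteria, probing with each antibody. Anti-HA can bind unrelated material that looks like a large complex. If the band requires the tag and consistently matches the enzyme, P qualifies, although a tightly held client could too.

Question 3. What should she do first about Q?

She should prepare a detergent series from 2% to under 0.08% and blot native gels for Q and the core. Detergent can release one subunit while the remainder holds together. If Q joins the band reproducibly, it qualifies. Otherwise she can try tagging its other end, calling it associated meanwhile. Laboratories disagree on when such losses occur, so she must test her own enzyme.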